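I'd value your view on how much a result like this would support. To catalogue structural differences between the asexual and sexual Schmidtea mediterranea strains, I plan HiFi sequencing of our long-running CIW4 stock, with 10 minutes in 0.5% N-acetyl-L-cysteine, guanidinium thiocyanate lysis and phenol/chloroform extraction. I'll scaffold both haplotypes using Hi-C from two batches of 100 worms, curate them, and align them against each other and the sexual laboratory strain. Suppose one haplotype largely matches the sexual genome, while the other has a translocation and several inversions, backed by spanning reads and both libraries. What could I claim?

HiFi reads spanning a breakpoint show the join on single DNA molecules, while Hi-C independently shows which segments share a chromosome and in what order. With both libraries agreeing, and the other haplotype matching the sexual genome, misassembly is very unlikely.

Could the changes have arisen in culture? CIW4 has spent a few decades there, which is very short beside the lineage's history in the wild, and a new rearrangement would have to spread through both the stem cells and the stock. A heterozygous translocation is also a recognised karyotypic feature of the asexual biotype. Above all, you're cataloguing differences between strains, and those are real whenever they arose.

So you can claim that CIW4 is structurally heterozygous, with one haplotype largely collinear with the sexual strain and the other carrying a translocation and several inversions, and you can list their sizes, breakpoints and affected genes. Their frequency in the wild and any role in causing asexuality are separate questions that your catalogue doesn't depend on.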